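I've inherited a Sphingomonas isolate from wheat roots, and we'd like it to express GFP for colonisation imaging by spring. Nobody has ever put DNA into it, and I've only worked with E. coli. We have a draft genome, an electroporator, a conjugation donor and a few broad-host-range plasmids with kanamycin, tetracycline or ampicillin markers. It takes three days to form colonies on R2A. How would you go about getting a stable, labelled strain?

I'd conjugate in a GFP plasmid to establish transfer, then make the imaging strain with mini-Tn7, which inserts downstream of glmS and stays put on roots without selection. Order the delivery and helper plasmids now.

First, plate the isolate on R2A with kanamycin at 10 to 100 µg/ml and tetracycline at 2 to 20. Skip ampicillin, since sphingomonads commonly resist it. Most also tolerate streptomycin at 100 µg/ml, which gives you donor counterselection if your donor is sensitive (S17-1 isn't). Otherwise, use a DAP auxotroph donor.

Start with a kanamycin pBBR1 or RK2 plasmid carrying GFP behind a constitutive promoter such as PnptII. Mix washed, late-log cultures 1:1, spot on R2A overnight at 28 °C, then plate dilutions on selection alongside each parent alone. Allow a week, restreak twice, and confirm fluorescence and 16S identity.

If mating fails, wash cells three times in cold 10% glycerol, electroporate at 1.8 kV in a 1 mm cuvette, and recover for four hours. Unmethylated plasmid may help if the genome encodes methylation-dependent restriction. If Tn7 fails, use mini-Tn5 and compare several insertions.

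Before imaging, check GFP retention over about 50 unselected generations and compare growth and colonisation with the parent. Look at uninoculated roots early, because wheat autofluorescence can swamp weak GFP.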